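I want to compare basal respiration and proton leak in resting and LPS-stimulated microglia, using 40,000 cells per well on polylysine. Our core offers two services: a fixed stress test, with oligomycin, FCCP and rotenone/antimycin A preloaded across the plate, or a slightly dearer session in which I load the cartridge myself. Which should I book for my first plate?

Best answer: With the fixed service, every background measurement follows the same strong stimulation. If a procedure disturbs its own background and all samples undergo it, replicates will agree nicely while sharing an error.

The step to question is FCCP. In macrophages heavily infected with mycobacteria, following it with rotenone/antimycin A can leave oxygen consumption above baseline, probably through an oxidative burst, so subtraction yields negative basal respiration and leak. Activated microglia may or may not do this. If they do, LPS will look more inhibitory than it is.

Book the self-loaded session so that you can measure non-mitochondrial consumption without FCCP. For each condition, run at least six standard wells and six with vehicle as the second injection. Matching final rates would justify the fixed service in future. Otherwise, keep both arms, and calculate basal respiration and leak against the mean post-inhibitor minimum of that condition's vehicle wells.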